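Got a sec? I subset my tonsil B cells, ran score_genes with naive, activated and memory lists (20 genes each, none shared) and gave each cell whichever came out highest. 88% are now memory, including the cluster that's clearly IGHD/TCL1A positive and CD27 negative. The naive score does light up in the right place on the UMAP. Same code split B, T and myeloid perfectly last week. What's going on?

Most likely the three scores have different baselines. score_genes subtracts controls drawn from 25 expression bins, and the top bin is so wide that highly expressed markers are poorly matched. A memory list containing these can win everywhere, even while the naive score peaks in the right place. B, T and myeloid worked because those differences dwarf the offsets.

To check, make violin plots of all three scores by cluster on the same axis. I'd expect memory to sit high throughout. A dot plot of the 60 genes will show which are broadly expressed or barely detected, and worth dropping.

I'd then rescore all your B cells together with Adjusted Neighborhood Scoring (ANS, available in Python), which gives each marker 100 controls matching its mean expression and drops markers among the 50 most expressed genes. Each score should average near zero. Take the highest, leave low scores or near ties unassigned, and confirm your IGHD/TCL1A cluster comes out naive. Z-scoring your existing scores also removes offsets, but can overcall rare states.

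In tonsil you also need germinal center (BCL6, RGS13, AICDA) and plasma cell (PRDM1, XBP1, MZB1) labels, since both can express CD27 and get called memory.

If calls still disagree with the markers, label clusters instead. Recompute variable genes, PCA and neighbors on the B cells, run Leiden at about 0.5 to 1, and use IGHD, TCL1A and FCER2 for naive, CD27 and TNFRSF13B for memory, and CD69, CD83 and MYC for activated. CellTypist's tonsil model makes a good fallback.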